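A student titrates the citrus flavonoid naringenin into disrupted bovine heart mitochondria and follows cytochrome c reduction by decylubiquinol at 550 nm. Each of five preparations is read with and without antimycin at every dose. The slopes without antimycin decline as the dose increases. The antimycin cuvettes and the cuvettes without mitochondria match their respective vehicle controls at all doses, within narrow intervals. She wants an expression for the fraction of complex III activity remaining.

Cytochrome c receives electrons from the enzyme at rate S and from background reactions at rate B, so the total is T = S + B. Antimycin leaves B, giving S = T − B and, relative to vehicle, ΔS = ΔT − ΔB.

A redox-active compound can therefore mimic inhibition by raising B while T holds steady. Here, however, the antimycin and mitochondria-free rates are unaffected by dose. With ΔB near zero, ΔS ≈ ΔT, so the loss comes from the total and supports inhibition. Ordinary subtraction is adequate, and the fraction remaining in each preparation is S(dose)/S(vehicle).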